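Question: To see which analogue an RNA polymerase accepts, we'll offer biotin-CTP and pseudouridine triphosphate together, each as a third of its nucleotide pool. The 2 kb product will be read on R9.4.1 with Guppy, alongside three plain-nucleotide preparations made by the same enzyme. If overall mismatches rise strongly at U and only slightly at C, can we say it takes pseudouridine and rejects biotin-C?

Best answer: Many would ask about the enzyme's ordinary error rate, but your controls share that enzyme. The real gap is that you treat two tallies as independent reporters when the underlying signals overlap. With cross-talk, the more easily perturbed tally can respond to either cause.

Here U is that tally. Pseudouridine raises it, and so does biotinylated cytidine, probably because the pore reads C together with error-prone U neighbours. Your pattern would fit acceptance of either analogue or both, so you might declare the very substrate that went in to be rejected.

Because a pooled U increase doesn't establish modified U, examine which sites respond most. Offer each analogue separately, subtract the control error rate at every position, and sort the results. Compare bases in the upper 5% with the lower 5% and with the template's overall makeup. C enrichment at the top of the biotin-CTP sample would support incorporation, provided that it holds at other cutoffs and is missing from control-only comparisons.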